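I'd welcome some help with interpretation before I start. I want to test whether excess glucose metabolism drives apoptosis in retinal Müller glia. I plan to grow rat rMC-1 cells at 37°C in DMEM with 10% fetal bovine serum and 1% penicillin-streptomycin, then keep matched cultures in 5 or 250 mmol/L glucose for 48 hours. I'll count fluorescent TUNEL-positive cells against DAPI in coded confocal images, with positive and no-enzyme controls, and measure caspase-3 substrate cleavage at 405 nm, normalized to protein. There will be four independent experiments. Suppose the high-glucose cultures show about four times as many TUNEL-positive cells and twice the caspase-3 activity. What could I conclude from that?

Let's put the concentrations on the board first. Going from 5 to 250 mmol/L glucose adds about 245 mOsm/L, taking the medium from roughly 320 to 565. The usual high-glucose condition, 25 mmol/L, adds only 20, which cells generally tolerate. Here we have a severe osmotic challenge that can itself shrink cells, damage DNA and activate caspases, easily enough to explain both results. Glucose entering the cells is unlikely to prevent that initial shock. Nor would metabolism rise in proportion, because transport and phosphorylation saturate far below 250 mmol/L.

Could the TUNEL signal reflect necrosis or other DNA damage? Some might, but doubled caspase activity supports real apoptosis. Neither assay tells us what triggered it.

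We could conclude that 250 mmol/L glucose medium increases apoptosis in rMC-1 cells, most likely largely through hyperosmotic stress. We could not attribute that to glucose metabolism. Check whether 250 was meant to be 25, then compare 5 with 25 mmol/L, alongside 5 mmol/L glucose plus 20 mmol/L mannitol or L-glucose. If 250 is intentional, the control needs 245 mmol/L of the substitute, and I'd expect substantial death there too. Only apoptosis beyond that matched control would point toward a glucose-specific effect.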